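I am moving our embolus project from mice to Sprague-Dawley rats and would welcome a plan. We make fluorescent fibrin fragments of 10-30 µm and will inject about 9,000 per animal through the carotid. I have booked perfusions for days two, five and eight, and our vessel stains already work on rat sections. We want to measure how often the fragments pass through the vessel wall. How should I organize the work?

Move the fibrin collections into the first hours. Clots can last for days in mice, but in rats fragments this small can be undetectable in both vessels and parenchyma by 24 hours. All three of your bookings could yield nothing to score.

1. Run a pilot with collections immediately after injection and at 1, 3, 6 and 24 hours. The rat evidence is slim, preparation may matter as well as species, and these intervals are only a starting point. The immediate group must show that your clots arrive and stay fluorescent through processing.

2. Mix in a known number of differently colored polystyrene microspheres. They do not degrade, so they distinguish clearance from a failed injection. Keep the dose low to limit occlusion and leakage, and exclude animals with few or none.

3. Count clots and spheres in the same sections. Estimate the fraction remaining as clots per sphere at each time divided by clots per sphere in the immediate group. Clots that break apart can push this estimate upward.

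4. Book the main experiment for times when the pilot still shows enough clots to classify.

5. Give intravenous lectin before collection and stain for laminin. Record each particle as in the lumen, outside the lumen but inside laminin, or beyond laminin. Where you find no clots, report how much tissue you searched and leave the proportions undefined.

6. Use your later bookings for rats given 15-25 µm beads if you also want to follow extravasation over days. Expect around half to be leaving or outside after a week, but do not apply that figure to fibrin.

Finding spheres without fibrin after a positive early control supports clearance. It cannot tell you whether clots dissolved in the lumen or crossed the wall and then degraded. That requires early or live imaging, or impaired fibrinolysis.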